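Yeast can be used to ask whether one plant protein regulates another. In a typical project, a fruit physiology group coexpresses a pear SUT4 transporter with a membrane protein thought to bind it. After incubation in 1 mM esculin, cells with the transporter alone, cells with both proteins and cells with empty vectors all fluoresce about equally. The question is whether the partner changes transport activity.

Regulation can be judged only when the transporter alone gives measurable uptake. Low-affinity carriers are probably mostly unoccupied at 1 mM esculin, and their signal may be wholly buried in background. Even a strong inhibitor would then appear to do nothing.

Establish the baseline first, beginning with 8 mM esculin in 25 mM phosphate buffer at pH 5. These conditions come from limited work on potato SUT4 and have a mixed record elsewhere, so check them by titrating down through 4, 2 and 1 mM. Keep the esculin in solution and match each level with empty-vector cells. Shake for one hour at 30 °C, wash twice, and express fluorescence (367 nm excitation, 454 nm emission) per OD600.

At a concentration that reliably distinguishes the strains, challenge uptake with 20 mM sucrose. Inhibition will be incomplete, but should clearly exceed that from glucose or sorbitol. Only then compare cells with and without the partner. If no baseline emerges, poor surface delivery or rejection of esculin remains possible, and radiolabelled sucrose is the next test.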